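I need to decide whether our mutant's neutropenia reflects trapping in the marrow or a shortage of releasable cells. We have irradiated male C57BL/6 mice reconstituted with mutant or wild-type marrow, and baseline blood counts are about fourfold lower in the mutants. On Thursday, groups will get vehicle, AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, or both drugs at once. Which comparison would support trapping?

Separate the two drugs by 20 minutes, with AMD3100 going in first. Delivered at once, these doses can quickly kill mice, wild-type controls included, and you could lose your most informative groups. The delayed CXCL1 injection has been tolerated.

1. Try the revised timing in a few chimeras before Thursday. The warning rests on little evidence and findings elsewhere are mixed, so verify tolerability yourself. Set humane endpoints, watch without interruption after CXCL1, and halt at any distress.
2. Use vehicle injections to put every group on the same schedule, and call the second injection time zero.
3. Take small blood samples before dosing and hourly for three hours. Divide each absolute neutrophil count by that mouse's baseline.
4. Expect the pair to raise wild-type counts about 10- to 14-fold, a roughly additive response that is at most about double a single drug's.

Weak mutant responses to each drug alone, with a strong response to the staggered pair, would support trapping. Compare absolute counts too, because the mutants' low baseline inflates their fold changes.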